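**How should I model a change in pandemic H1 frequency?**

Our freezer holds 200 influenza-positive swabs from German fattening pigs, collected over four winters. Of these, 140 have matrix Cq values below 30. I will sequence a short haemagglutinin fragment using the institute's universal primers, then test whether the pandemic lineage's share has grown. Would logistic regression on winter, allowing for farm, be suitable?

**Best answer:** The model is reasonable, but you may have little to put in it. Universal HA primers checked chiefly against avian strains can leave the large majority of European pig swabs untyped, including those with abundant RNA. Poor primer fit is the likely reason, and if it varies by lineage, your proportions will be biased too.

Since you need only labels, start with lineage-specific multiplex RT-qPCR. Sequence its dropouts, plus a subset to confirm agreement, as follows.

1. Build separate regional alignments covering your four winters for H3 and for pandemic, avian-like and human-like H1.
2. Choose a minimally degenerate pair from each, with well-matched 3′ ends, bracketing 180–230 bases around the cleavage site.
3. Run the pairs together in one-step RT-PCR, using 0.2 µM of every primer.
4. Gel-purify, sequence and compare with references.

Sequencing should eventually work for most of your stronger swabs but few above Cq 30. That expectation rests on little evidence, so pilot each lineage. Before fitting the regression, tabulate untyped samples by winter, because increasing dropout could imitate a trend.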